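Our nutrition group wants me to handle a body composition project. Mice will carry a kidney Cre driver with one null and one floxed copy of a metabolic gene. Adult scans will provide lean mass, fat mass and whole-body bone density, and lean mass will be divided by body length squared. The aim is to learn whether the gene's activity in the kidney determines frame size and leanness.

Body length is both an outcome and a denominator here, so anything that shortens the backbone could make a mouse seem more muscular. I need to know about the spine before interpreting that index.

The reason is γGT-Cre with floxed Fgfr1. It gives an excision signal in spine, on very little evidence, while long bone tests negative. The knockouts commonly have curly tails and often have deformed vertebrae, and the cause is unknown. This is established for one line in adult C57BL/6J mice, so our cross needs its own checks.

First, I will breed Cre-positive flox/+ mice for validation. Our experimental animals inherit a null allele, and an inherited excised copy would give a band in every tissue. From several flox/+ animals and Cre-negative controls, I will run excision PCR separately on kidney, spine and long bone.

Second, I will inspect tails and radiograph spines in the entire cohort, looking for wedging and fusion, since some mutants may be spared. I will report frequencies by genotype. The controls must include Cre-only mice and Cre-negative null/flox mice, to show what the transgene and the missing copy each do alone.

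Third, I will present limb measurements apart from spinal and whole-body values, together with minerals and hormones. I won't assume that an excision-negative limb is normal, because the Fgfr1 knockouts have unexplained loss of femoral trabecular bone.

If spines are negative and normally shaped, I can go ahead with less concern, remembering that bulk PCR can overlook rare cells. If spine goes unsampled, I will list the tissues tested and state that deletion there is not excluded.

If spines are positive or malformed, I will label spinal values, length, the lean index and whole-body density as potentially confounded, by an unknown amount. I would then try an independent, spine-negative driver for the same segment, and favour the kidney only if the changes persist with a comparable renal defect.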